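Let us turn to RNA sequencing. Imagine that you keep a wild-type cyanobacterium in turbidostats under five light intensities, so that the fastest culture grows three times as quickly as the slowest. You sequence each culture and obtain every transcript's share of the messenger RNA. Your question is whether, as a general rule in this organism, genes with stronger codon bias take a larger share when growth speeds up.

You could draw one line per gene and stop. But those lines reflect your lamps and your library errors, and elsewhere many would tilt the opposite way. Even the overall pattern could vanish or turn around.

Instead, find all comparable steady-state series. Within each, fit log transcript fraction against growth rate. Average a gene's slopes, weighting each by one over its squared standard error, and correlate the averages with codon bias. Now randomly discard conditions and redo it, many times. If the correlation keeps strengthening as the last conditions return, noise is probably still diluting it.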